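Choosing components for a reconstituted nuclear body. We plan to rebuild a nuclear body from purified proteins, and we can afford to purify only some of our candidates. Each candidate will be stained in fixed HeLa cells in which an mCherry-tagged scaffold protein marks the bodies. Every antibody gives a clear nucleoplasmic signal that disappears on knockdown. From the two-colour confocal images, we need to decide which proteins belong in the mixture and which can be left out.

Before dropping a candidate for lack of staining, check that its antibody can detect it inside the bodies. An antibody can stain a protein well elsewhere and miss it in puncta, and knockdown controls do not test for this. One polyclonal p32 antibody misses the nuclear puncta of an overexpressed, truncated GFP-p32 fusion in chicken cells while staining its nucleoplasmic pool. The cause is unknown, and the failure is not established for other antibodies or endogenous proteins, so test each of ours.

1. Make a GFP fusion of each apparently negative candidate. Keep the epitopes and make sure it reaches the nucleus, removing a competing targeting signal if necessary. GFP shows where the fusion is without any antibody.
2. Express it with the mCherry scaffold, because the test must take place in the bodies we intend to rebuild.
3. Use exactly the antibody, fixation and permeabilisation used for the candidate survey, with a far-red secondary to keep the signals separate. Staining the scaffold or a tag cannot substitute, since that tests a different antibody.
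4. Confirm that the antibody stains the fusion's diffuse or cytoplasmic pool. This shows that it recognises the construct.
5. Find bodies containing GFP, and then see whether the antibody signal is also enriched in them. This is the deciding observation. It tests detectability only, since an overexpressed fusion proves neither endogenous recruitment nor binding to the scaffold.
6. If the antibody misses those bodies, try another antibody, fixation or permeabilisation and repeat the check, or tag the endogenous gene. None of these is an established fix.

Leave a candidate out on staining evidence only when its antibody tracks the fusion in the bodies, and record "no detectable enrichment". If the fusion never enters them, the antibody remains unvalidated there. If the antibody misses fluorescent bodies, recruitment is undetermined. In both of those cases, keep the candidate under consideration.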